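A flow cytometry gate on the surface protein CD201 is meant to count blood stem cells. Within hours of an inflammatory challenge, though, mouse stem cells turn that protein down, and the gate reports a loss while they are all still there.

Staining for MYO7A is meant to count the ear's hair cells. In cultured tissue, heavy cisplatin doses nearly erase it, probably by blocking protein synthesis, yet the cells remain. Both methods confuse a population with its badge.

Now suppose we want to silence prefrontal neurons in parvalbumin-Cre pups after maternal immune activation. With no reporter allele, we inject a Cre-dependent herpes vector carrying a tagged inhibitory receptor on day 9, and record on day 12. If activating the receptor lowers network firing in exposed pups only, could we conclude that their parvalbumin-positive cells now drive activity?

We would be equating a population with its marker after an insult, when affected members can go unmarked and unnoticed. Parvalbumin is our CD201 or MYO7A: some neurons lose it and take on excitatory features. We might credit their effect to their marker-positive neighbours.

But would the virus reach them? Unlike those stains, it can. Cre may remain after the marker's transcript and protein become undetectable, for reasons still unsettled, so a fast vector given promptly can capture both groups. Stain for Cre itself on day 9. More Cre-positive, parvalbumin-negative cells than in controls, with unchanged Cre totals, indicates access. Then classify every receptor-bearing neuron by marker and transmitter before assigning the effect.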